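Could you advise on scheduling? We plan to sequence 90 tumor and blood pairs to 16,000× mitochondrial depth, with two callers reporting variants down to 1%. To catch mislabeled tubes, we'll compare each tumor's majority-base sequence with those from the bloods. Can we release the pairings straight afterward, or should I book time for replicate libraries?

Your callers will sift a great many normal bases for faint differences, and there even occasional errors can outnumber true findings. Malaria geneticists meet this when knockouts that fail for technical reasons swell their lists of essential genes. In tumor mitochondrial DNA, artifacts rich in T>G can pass two callers at 1–5% despite great depth, which is why mutation counts should default to a 5% cutoff unless the substitution spectrum supports less.

For that to hurt you, though, the faint calls must enter your answer. You are comparing majority bases, and a position misread in 3% of reads keeps the same majority base. Your variant files may well contain artifacts, but those cannot change a pairing. Use one library per sample, compare the sequences and release the results on schedule.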